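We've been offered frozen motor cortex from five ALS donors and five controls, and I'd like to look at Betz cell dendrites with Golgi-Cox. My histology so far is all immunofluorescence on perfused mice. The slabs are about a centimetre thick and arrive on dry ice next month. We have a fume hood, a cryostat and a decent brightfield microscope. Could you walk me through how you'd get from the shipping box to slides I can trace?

I'd put small, still-frozen pieces straight into ice-cold Golgi-Cox solution, without formaldehyde, and keep them cold throughout impregnation. Thawed tissue digests itself at the usual room temperature, leaving fewer neurons to trace. Pilot on one control and one ALS donor first, because freezing damage can fragment dendrites. Before delivery, arrange approval for unfixed human tissue and mercury and chromate waste collection. The FD Rapid GolgiStain kit is the easiest start. Alternatively, mix five parts each of 5% potassium dichromate and 5% mercuric chloride, add to four parts 5% potassium chromate in ten parts water, and let it settle for several days. Use the hood and plastic tools.

Store the slabs at minus 80 °C. Warm one to about minus 15 °C so it won't shatter, then cut blocks about 3 mm thick, perpendicular to the pia and including some white matter. Betz cells are largest in the medial leg area, so match the level across donors. Check a Nissl section from the adjacent face before committing a block.

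Immerse in at least ten volumes of chilled solution, in a sealed jar kept dark in a regularly replenished ice-water bath, or failing that at 4 °C. Change to fresh, chilled solution after 24 hours and then weekly. Cold slows filling, so allow about 30 days, and try six weeks too. It can also leave distal dendrites unfilled, and the gain in motor cortex is uncertain, so compare a neighbouring block at room temperature, then use one protocol for all donors. Transfer to the kit's cryoprotectant or 30% sucrose for three to seven days at 4 °C, then freeze in isopentane on dry ice.

Cut 150 to 200 µm sections at about minus 22 °C, going warmer if they crack. Mount in order on gelatin-coated slides, as sections often fall off ordinary charged ones, and dry overnight in the dark. Follow the kit's development steps, or use 10 minutes in ammonia solution diluted 1:3 and 10 minutes in 5% thiosulfate, with water rinses between. Dehydrate, clear in xylene and coverslip in Permount.

Trace blind, recording cut ends and analysing by donor. Golgi labels few cells and ALS depletes Betz cells, so stain several blocks each and remember you're measuring survivors. If the pilot gives only stumps, SMI-32 or MAP2 staining of postfixed sections should still show the proximal dendrites.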